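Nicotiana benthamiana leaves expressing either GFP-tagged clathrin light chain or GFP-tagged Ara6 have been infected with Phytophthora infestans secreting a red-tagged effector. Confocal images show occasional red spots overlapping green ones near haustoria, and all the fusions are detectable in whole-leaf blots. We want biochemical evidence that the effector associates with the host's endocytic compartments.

Start with what produces a band in a pull-down. An effector is recovered specifically when it travels on a structure that also carries bait. A crude pellet only requires that the two sediment together, so it can include effector in unrelated vesicles, even the pathogen's own.

Next ask which structures carry bait. Small coated vesicles suggest a 100,000 × g pellet. However, plant vesicles lose clathrin gradually and retain some at the early endosome, while Ara6 labels endosomes. These larger compartments sediment sooner. This probably explains why **effector co-purifies mainly from the 30,000 × g pellet**, and only weakly from the next one, even when both contain bait and effector. The procedure follows.

1. Loaded vesicles are rare, so use densely inoculated leaves at three to four days.
2. Membranes must survive, so homogenize without detergent and remove debris.
3. Spin at 30,000 × g and keep the pellet as the primary fraction. Spin its supernatant at 100,000 × g.
4. Resuspend each pellet without detergent and capture separately on anti-GFP beads.
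5. Compare eluates from equal tissue amounts, as total effector and as effector divided by captured bait. Endosomal markers appear in both and cannot decide between them.

Each alternative explanation then calls for a control. To exclude carryover, a similarly tagged secreted protein that stays outside host cells should disappear on capture, as should ER, Golgi and chloroplast markers. To argue against direct binding, cytoplasmic effector lacking its signal peptide should precipitate with a known partner but neither bait. To establish that the puncta are membranous, check that they stain with FM4-64 and disperse in Triton X-100 without loss of bait protein.

The pellet preference has only narrow, qualitative support, so step 5 matters for any new cargo. Placing the effector inside the compartments needs further evidence, such as protease protection.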